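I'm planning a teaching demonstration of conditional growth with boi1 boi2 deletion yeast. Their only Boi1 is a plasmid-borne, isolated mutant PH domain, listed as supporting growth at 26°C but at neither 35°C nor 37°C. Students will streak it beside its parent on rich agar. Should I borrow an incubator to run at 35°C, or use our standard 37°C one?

Plasmid loss on rich agar needn't concern you, since cells that lose their only Boi1 cannot take over the plate.

You are relying on warmth to disable a protein, and warmth can also prompt cells to compensate. That spoils a test when the compensation is enough to restore growth. Full-length boi1 mutants can fail at 35°C and recover at 37°C, possibly because extra PI(4,5)P2 lipid supports their weakened PH domain, and those need the cooler incubator.

Your exact construct, however, fails at both temperatures, so whatever the cells do at 37°C does not rescue it. Use your standard incubator, put a duplicate plate at 26°C, and have the students compare them after two days.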